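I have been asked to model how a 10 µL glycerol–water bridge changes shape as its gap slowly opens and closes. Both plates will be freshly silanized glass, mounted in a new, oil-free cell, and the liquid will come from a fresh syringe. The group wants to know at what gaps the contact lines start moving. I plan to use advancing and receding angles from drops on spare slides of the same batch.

Are separate drop measurements good enough here? They would mislead me if one plate were infused with silicone oil. In that arrangement oil crosses the bridge, and the opposing silanized glass shows a wider angle range with no plateaus, while the infused end does most of the sliding. A pinning ridge or a cloak that lowers surface tension might be responsible.

But both of my plates are plain silanized glass in an oil-free cell. There is nothing to cross the bridge, so the dry angles apply and I can follow the ordinary procedure.

1. I will place a drop of the same glycerol–water mixture on a spare slide and slowly add liquid. The steady angle while the edge moves outward is the advancing angle.
2. I will withdraw liquid until the edge moves inward, and take that steady angle as the receding angle.
3. I will repeat this on several spots, keeping the means and their scatter.
4. I will solve the Young–Laplace equation for the bridge at fixed volume, starting from its initial gap and contact radii and changing the gap in small steps.
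5. At each plate, I will hold the contact radius fixed while the angle lies between the two limits. When stretching brings it to the receding value, I will hold that angle and let the radius shrink. When compression brings it to the advancing value, I will hold that angle and let the radius grow.
6. On each reversal, I will pin the contact line again until its angle reaches a limit.

The gaps where the calculation switches from fixed radius to fixed angle are the ones the group wants. Rerunning it across the scatter in my angles will give their uncertainty. I will measure the spare slides and build the model on those dry values.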